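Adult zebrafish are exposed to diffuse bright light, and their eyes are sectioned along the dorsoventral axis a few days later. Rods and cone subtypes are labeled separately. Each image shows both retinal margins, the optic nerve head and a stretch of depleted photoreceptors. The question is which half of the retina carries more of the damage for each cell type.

Divide the retina at half its traced arc length, L/2, and measure each subtype's lesion from there. Measured from the ventral margin, the nerve lies at n, which is less than L/2. Everything between n and L/2 is therefore ventral, yet a split at the nerve calls it dorsal. Light damages rods in a narrow band that can fall mostly within this interval, so the answer can reverse. Intersecting a lesion running from a to b with each half gives ventral extent max(0, min(b, L/2) − a) and dorsal extent max(0, b − max(a, L/2)).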